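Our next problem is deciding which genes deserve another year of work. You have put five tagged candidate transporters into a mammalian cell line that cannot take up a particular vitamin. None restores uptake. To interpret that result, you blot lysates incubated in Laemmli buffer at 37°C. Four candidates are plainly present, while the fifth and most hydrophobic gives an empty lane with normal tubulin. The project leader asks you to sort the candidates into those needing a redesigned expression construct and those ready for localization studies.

You can send four forward, but you cannot yet place the fifth. Ordering a new construct assumes that the cells failed to make the protein. They may have made it, only for you to lose the signal in the sample tube. Even 37°C can do that to a very hydrophobic protein, probably by aggregation, while tubulin and other transporters remain visible.

So mark it unconfirmed and harvest again, since cooling the old lysate may not undo anything. Treat the washed pellet with DNase I, then mix it with an equal volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol. Divide it before any warming, and hold the portions at room temperature and 37°C for about 45 minutes. Blot equal amounts with matching untagged controls, including a long exposure.

A specific band, however faint, sends the candidate on to localization. If neither lane has one, try immunofluorescence, different extraction or transfer, and construct and transcript checks. We do not know how often warming hides a protein, but one gel costs less than a needless redesign.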